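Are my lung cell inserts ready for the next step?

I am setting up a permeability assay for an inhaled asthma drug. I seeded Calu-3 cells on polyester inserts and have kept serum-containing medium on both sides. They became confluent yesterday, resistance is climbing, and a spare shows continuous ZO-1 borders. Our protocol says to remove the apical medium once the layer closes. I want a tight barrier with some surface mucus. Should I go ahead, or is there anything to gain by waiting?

Go ahead and follow your protocol.

Waiting matters when the sheet closes before a cell type you need has accumulated. Primary fetal alveolar cells in small-molecule medium behave that way. Their HTII-280+ type II population builds up after confluence, and does so better under liquid, so they are given 7–14 days submerged before being matured in air.

You have Calu-3, an established airway adenocarcinoma line. It does not build up a later population of alveolar type II cells, so that reason for delaying does not apply. A closed layer is a normal starting point for air exposure.

Here is how I would proceed.

1. Check each insert for gaps, especially around the edge, and take a baseline resistance reading.
2. Aspirate the apical medium without scraping the membrane. Replace the basal medium with your usual formulation.
3. Feed from below every two to three days, removing any liquid that collects on top.
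4. Allow roughly ten to fourteen days for the barrier and mucus to develop. To follow resistance, temporarily add warm buffer, let the inserts equilibrate, take the reading, and remove the apical liquid again.
5. Calculate resistance as (sample reading − blank reading) × membrane area. Air-grown Calu-3 layers often read lower than submerged ones, so use an acceptance range meant for air-grown cultures.
6. Confirm integrity with a paracellular marker such as Lucifer yellow, and exclude leaky inserts.
7. Apply the drug apically and sample the basal chamber over time, correcting for the volume you withdraw. Calculate apparent permeability as (dQ/dt) / (A × C₀), where dQ/dt is the steady rate of drug arrival, A is membrane area, and C₀ is the starting donor concentration.

Keep culture age and washing consistent between runs, since the amount of mucus left on the surface can affect transport.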